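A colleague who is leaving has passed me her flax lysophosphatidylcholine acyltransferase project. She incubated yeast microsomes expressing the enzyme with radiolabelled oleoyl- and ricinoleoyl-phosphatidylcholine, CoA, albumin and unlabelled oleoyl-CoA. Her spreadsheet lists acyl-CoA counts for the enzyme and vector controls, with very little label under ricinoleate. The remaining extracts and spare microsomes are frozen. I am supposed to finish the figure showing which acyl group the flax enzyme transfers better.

I cannot read that nearly empty column as poor transfer. Ricinoleoyl-CoA is about five times more vulnerable to the yeast's thioesterases than oleoyl-CoA even before albumin is added, and albumin shields essentially only the latter. Her unlabelled trap would not have helped. Whatever ricinoleate was transferred should now be mostly free acid, so the figure could end up reversed.

My first job is to find her chloroform fractions, separate them by thin-layer chromatography, and count both free acids. I will also check that her acyl-CoA samples included the precipitated albumin, since it holds most of the ester. Then I will sum ester and free acid dpm for each fatty acid, take away the vector sum, and divide by specific radioactivity.

She has no control for CoA dependence, so I will repeat the incubation with and without dithionitrobenzoic acid, using enough to exceed all free thiols. Release through CoA should nearly disappear, whereas CoA-independent phospholipase release should continue. Once that check passes, I will plot the totals and show both components in each bar.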